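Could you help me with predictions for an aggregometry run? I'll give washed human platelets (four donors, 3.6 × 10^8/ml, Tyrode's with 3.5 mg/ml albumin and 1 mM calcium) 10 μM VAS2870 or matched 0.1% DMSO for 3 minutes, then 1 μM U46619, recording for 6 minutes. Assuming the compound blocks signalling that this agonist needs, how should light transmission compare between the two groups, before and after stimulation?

An aggregometer reads how much light passes through a stirred platelet suspension, with resting platelets set near 0% and buffer at 100%. U46619 activates the thromboxane receptor, which first makes platelets change shape, giving a small dip in transmission. Activated integrin αIIbβ3 then binds fibrinogen, supplied by the platelets' own granules if you add none, and transmission climbs as clumps form.

Before stimulation, both groups should therefore give flat, essentially overlapping baselines. Blocking an activation pathway does little to the way resting platelets scatter light, and the DMSO is matched.

Injured platelets would also fail to aggregate, so it is reasonable to ask whether VAS2870 could simply damage their membranes. That would require most of the cells to be disabled within minutes. Detergent-like damage is unlikely from 10 μM of this compound, particularly with roughly 50 μM albumin present to bind some of it, and substantial lysis would show as rising transmission before you added the agonist. I would not expect injury to shape these traces.

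After U46619, the DMSO samples should dip briefly and then rise steeply, reaching a plateau within a few minutes at roughly 60–80% transmission, depending on the donor. The VAS2870 samples should rise more slowly and finish clearly lower. A complete block would leave them near baseline, while a partial one could give a small wave that reverses. The initial dip may survive, because shape change can proceed through G12/13 and Rho kinase even when the signals needed for aggregation are inhibited.

Compare maximal aggregation and slope within each donor, since sensitivity to U46619 varies between people. You should see the same transmission before stimulation and lower transmission with VAS2870 afterwards.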